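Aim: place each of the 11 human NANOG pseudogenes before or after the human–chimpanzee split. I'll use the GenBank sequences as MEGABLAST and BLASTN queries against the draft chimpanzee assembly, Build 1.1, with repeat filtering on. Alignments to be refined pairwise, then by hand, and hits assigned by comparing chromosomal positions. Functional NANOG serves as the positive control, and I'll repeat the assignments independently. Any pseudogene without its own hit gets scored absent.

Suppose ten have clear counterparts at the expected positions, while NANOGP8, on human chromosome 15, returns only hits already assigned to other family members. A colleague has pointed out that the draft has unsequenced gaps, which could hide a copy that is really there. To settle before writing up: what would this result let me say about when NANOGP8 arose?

Let's ask how a real chimpanzee NANOGP8 could disappear at each step, starting with the assembly. A gap would have to swallow nearly the whole insertion, roughly two kilobases, because even a few hundred bases should give a hit. The draft covers most of the euchromatic genome, so the chance for a given locus is roughly five to ten percent. Finding NANOG and the other ten fits that coverage, although it cannot vouch for this particular site. An assembler could also merge very similar copies, but an intronless copy with different flanks should usually leave distinguishable pieces.

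Next comes the repeat filter, which also hides any repetitive parts of our query, such as Alu sequence in the untranslated region. To erase NANOGP8, it would have to mask the coding sequence too. Our query still finds the other family members, so that has not happened.

Then we have assignment by position, which could mislead us if a true counterpart were misplaced and credited to a relative. But the other ten have clear counterparts where expected, and there is no spare hit. We also have separate evidence in the human sequence: NANOGP8 differs from NANOG at only a handful of coding bases. That is what we would expect of a young copy, and it favours recent insertion over an old copy that was missed or deleted.

So we can say that ten pseudogenes predate the split, and that NANOGP8 is absent from this assembly and most likely arose on the human lineage afterwards, within roughly the last six million years. Gaps deserve a sentence but are unlikely to overturn that reading. To make the evidence direct, we can align unique human flanks to chimpanzee chromosome 15. Continuous sequence across an empty insertion site would answer our colleague, while a gap there would call for PCR across the site.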